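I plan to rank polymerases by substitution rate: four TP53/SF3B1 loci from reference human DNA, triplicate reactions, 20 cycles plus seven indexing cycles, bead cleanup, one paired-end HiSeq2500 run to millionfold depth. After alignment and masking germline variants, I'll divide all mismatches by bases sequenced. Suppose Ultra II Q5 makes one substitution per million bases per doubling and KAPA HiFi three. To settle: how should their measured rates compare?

I'll first work out how much signal the polymerases leave. Twenty-seven cycles give at most 27 doublings, so the accumulated substitutions come to roughly 27 per million bases for Q5 and 81 per million for KAPA, assuming each enzyme also does its own indexing. Incomplete doubling would lower both.

Then I ask what else counts as a mismatch. Counting variants directly from reads works for germline alleles because they are far more frequent than sequencing errors. These polymerase errors lack that property. Raw HiSeq substitution errors run at roughly one per thousand bases, and nothing in this plan removes them. To preserve even a twofold difference, the background would have to be below about 30 per million, some thirty times lower than I expect.

Adding that background gives roughly 1,027 versus 1,081 mismatches per million, a ratio of about 1.05. Millionfold depth measures those totals precisely but doesn't shrink the background. Sharing a run helps, yet small differences in read quality between libraries could match or reverse the gap. Template damage and heat-induced cytosine deamination add further mismatches to both.

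So I expect nearly identical measured rates, around 0.1%, with no threefold separation and no dependable ranking. To resolve them, I'd attach unique molecular identifiers to a limited number of molecules from the 20-cycle products, then amplify and build consensus reads, which removes later errors while retaining those made by the test polymerase. I'd subtract a similarly tagged, unamplified-template background and divide by the measured number of doublings.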